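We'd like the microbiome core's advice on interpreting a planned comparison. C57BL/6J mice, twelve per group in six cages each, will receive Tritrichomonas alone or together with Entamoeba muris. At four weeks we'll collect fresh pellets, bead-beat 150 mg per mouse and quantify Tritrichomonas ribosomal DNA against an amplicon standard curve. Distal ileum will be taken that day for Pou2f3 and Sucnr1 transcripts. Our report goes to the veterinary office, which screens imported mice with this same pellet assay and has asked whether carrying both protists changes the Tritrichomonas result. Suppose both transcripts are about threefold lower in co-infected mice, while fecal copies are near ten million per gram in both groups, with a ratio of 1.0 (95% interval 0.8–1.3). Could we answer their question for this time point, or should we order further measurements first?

The veterinary office is asking whether co-infection changes the result of a particular pellet assay, and this experiment runs that same assay with and without Entamoeba. What needs checking is whether anything makes the direct comparison misleading.

The lower transcripts are the obvious worry. Pou2f3 and Sucnr1 reflect ileal tuft cells, which respond to succinate from Tritrichomonas, so a threefold fall could mean fewer protists, altered metabolism or an altered host response. Fecal copies might likewise fail to track the population living in the gut. Those possibilities matter for a claim about burden or mechanism, but the office measures shed DNA, and none of them changes what was found in the pellets. Cecal counts or succinate measurements would answer a different question.

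The assay could also conceal a difference if it were near its limit. However, ten million copies per gram corresponds to about 1.5 million in a 150 mg sample, which should remain well above typical detection limits after taking an aliquot, and within the range of an ordinary standard curve. Extraction losses or inhibition peculiar to co-infected pellets would have to cancel a real change almost exactly, and even then the screening result would be the same.

Shared housing reduces the independent replication, but six cages per group is real replication, and cage is the natural unit for the interval. Nor is this merely a nonsignificant result from a noisy comparison. The interval excludes a fall of more than about 20% or a rise of more than about 30%, and neither would bring such a strong signal near a negative call.

The question can be answered with high confidence for this time point, without further measurements. The report should state that in C57BL/6J mice at four weeks, co-infection with Entamoeba muris did not materially change the fecal Tritrichomonas result, with about ten million copies per gram in both groups and a ratio of 1.0 (95% interval 0.8 to 1.3).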